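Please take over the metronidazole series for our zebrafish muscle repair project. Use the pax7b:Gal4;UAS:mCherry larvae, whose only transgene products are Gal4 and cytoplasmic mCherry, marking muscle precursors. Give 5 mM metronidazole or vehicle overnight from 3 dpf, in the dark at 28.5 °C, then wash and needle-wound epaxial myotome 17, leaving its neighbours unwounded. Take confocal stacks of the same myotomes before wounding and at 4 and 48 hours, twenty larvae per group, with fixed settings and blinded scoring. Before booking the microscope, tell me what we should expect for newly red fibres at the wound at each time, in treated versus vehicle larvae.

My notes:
The tempting forecast is that metronidazole removes the pax7b cells, so vehicle larvae gain red fibres at the wound and treated larvae don't. What would actually kill those cells, though? Metronidazole is a prodrug, and targeted ablation needs a nitroreductase in the cell to activate it. These fish express only Gal4 and mCherry, neither of which does that. As specified, the precursors should survive.

Could the drug impair repair anyway? Higher doses or longer exposures can make larvae sick, but 5 mM overnight is generally tolerated, and it is washed out before wounding. Gut anaerobes could activate some, but the gut is barely colonised at this age, and that would give no selective route to muscle precursors. A small nonspecific effect is possible, but I see no basis for a large one.

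Next I need to think about timing. Fibres turn red when labelled precursors fuse into them or differentiate into new ones, carrying mCherry and Gal4 along. Four hours is too early for much of that, since recruitment and division come first. Red debris or autofluorescence along the needle track could mislead me, so only intact, elongated fibres count. By 48 hours, fusion and new fibre formation should be well under way.

Ordinary growth also adds red fibres, and some will be red from the start. The pre-wound stacks and unwounded neighbours already cover both, so I need no extra imaging.

My forecast is essentially no newly red fibres at 4 hours in either group, then a clear increase at 48 hours, concentrated in myotome 17 and similar in treated and vehicle larvae. I'm confident about the lack of ablation, less so about absolute counts. Before booking, I'll ask whether this series is meant as the drug-only control. If so, it can run as written. If it is meant to test whether repair needs these cells, we need larvae that also carry a UAS-driven nitroreductase.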